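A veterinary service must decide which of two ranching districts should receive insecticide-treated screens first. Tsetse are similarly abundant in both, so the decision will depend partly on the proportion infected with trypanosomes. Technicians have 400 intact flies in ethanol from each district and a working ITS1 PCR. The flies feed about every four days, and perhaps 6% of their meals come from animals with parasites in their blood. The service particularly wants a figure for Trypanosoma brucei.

Swallowed trypanosome DNA reportedly clears from a tsetse head within 24 hours, yet can be amplified from the abdomen for up to eight days.

Question 1. How far could whole-fly testing mislead the service?

Answer. The fraction positive through residue is roughly q × w / f, the infected share of meals times the detection window divided by the feeding interval. Including abdomens gives up to 0.06 × 8 / 4, or 12%, which could swamp a real difference between districts. Heads give 1.5%.

Question 2. What should the technicians extract, and will it reveal T. brucei?

Answer. They should detach each head with its proboscis using a new blade, then freeze, crush and column-purify that part alone. It yields T. vivax, T. congolense, the symbiont Sodalis and T. brucei. The last can reach several percent, although dissected salivary glands are typically under 1% positive.

Question 3. What remains uncertain?

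Answer. A positive head may reflect yesterday's meal and does not establish transmissibility. Evidence for the timings is thin, and sensitivity against dissection is unknown. Dissecting fresh flies would reveal midgut infections that heads miss.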